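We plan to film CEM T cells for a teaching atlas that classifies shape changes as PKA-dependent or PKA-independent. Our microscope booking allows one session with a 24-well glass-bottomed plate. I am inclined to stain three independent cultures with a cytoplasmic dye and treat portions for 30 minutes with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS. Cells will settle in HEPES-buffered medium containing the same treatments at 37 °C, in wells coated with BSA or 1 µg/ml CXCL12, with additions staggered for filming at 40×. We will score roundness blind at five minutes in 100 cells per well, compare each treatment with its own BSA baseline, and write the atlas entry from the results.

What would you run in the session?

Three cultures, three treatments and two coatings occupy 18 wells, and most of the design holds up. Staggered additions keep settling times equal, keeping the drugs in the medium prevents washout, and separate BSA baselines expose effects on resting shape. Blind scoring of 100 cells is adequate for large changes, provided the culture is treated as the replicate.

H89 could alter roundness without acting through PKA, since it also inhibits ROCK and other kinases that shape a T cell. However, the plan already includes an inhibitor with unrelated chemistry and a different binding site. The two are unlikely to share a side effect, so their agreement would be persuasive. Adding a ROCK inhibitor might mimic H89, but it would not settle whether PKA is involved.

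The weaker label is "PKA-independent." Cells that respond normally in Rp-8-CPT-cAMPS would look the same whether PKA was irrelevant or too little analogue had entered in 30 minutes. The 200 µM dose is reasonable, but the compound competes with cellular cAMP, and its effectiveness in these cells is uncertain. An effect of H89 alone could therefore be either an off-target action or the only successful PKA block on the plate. Six wells are free, so can I use them to make the selective drug's task easier? A competitive antagonist loses effect as its competitor rises. I do not know what CXCL12 does to cAMP in these cells, but if it changes shape by activating PKA, it probably raises cAMP at least locally. A strong stimulus could then defeat the analogue in exactly the case where PKA matters, and a single coating concentration would hide that.

I would keep the planned 18 wells and add a coating about threefold weaker, 0.3 µg/ml, with vehicle and Rp-8-CPT-cAMPS for each culture. The same BSA wells supply their baselines, and the comparison counts only if vehicle cells still respond clearly. Suppression by H89, together with suppression by the analogue on the weaker coating, would support a PKA contribution even if the analogue fails at 1 µg/ml. The atlas should report both doses, and list an effect of H89 alone as unresolved.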